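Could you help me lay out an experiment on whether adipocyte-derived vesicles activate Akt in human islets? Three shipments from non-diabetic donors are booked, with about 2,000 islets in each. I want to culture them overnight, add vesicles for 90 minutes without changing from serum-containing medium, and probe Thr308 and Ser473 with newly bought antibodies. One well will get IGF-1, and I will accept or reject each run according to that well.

A quick verdict from that well could have you rejecting good antibodies and good islets. Under your conditions, IGF-1 alone can leave both sites near baseline, while IGF-1 together with MSDC-0160, an insulin sensitizer, raises both. The cause hasn't been identified. Results also differ between labs, so find out how your islets behave before you fix an acceptance rule.

1. Let each shipment recover overnight at 37°C in CMRL-1066 containing 10% serum and 5.6 mM glucose.
2. Pick 150 islets for each condition into 1 mL of serum-containing medium at 5 mM glucose.
3. Set up the four wells that decide the matter: vehicle, IGF-1, MSDC-0160, and IGF-1 with MSDC-0160. Incubate them for 90 minutes alongside your vesicle wells.
4. Pilot the doses with the first shipment. Select those that lift both Thr308 and Ser473, and don't select by a drop in phospho-S6. Keep lithium out of the control, since it blocks the Ser473 rise in 24-hour cultures.
5. Include a well pretreated with LY294002 before stimulation, and confirm that the rise disappears. This shows that PI3K is required, though it says nothing about mTOR's role.
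6. Try a short IGF-1 pulse on serum-starved islets too, with a matching vehicle well. That tells you whether the ligand works alone under those conditions.
7. Sonicate the samples in lysis buffer containing phosphatase and protease inhibitors, and blot for both sites and total Akt.
8. Express each phosphorylated signal relative to total Akt. Compare wells from the same donor, then see whether the pattern holds across all three.

Should neither IGF-1 nor the combination give a rise, check your ligand and new antibodies on cells known to respond. Should IGF-1 alone give a reproducible rise in serum, your original rule can stand. Should only the combination give one, accept or reject each run by the combination well.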